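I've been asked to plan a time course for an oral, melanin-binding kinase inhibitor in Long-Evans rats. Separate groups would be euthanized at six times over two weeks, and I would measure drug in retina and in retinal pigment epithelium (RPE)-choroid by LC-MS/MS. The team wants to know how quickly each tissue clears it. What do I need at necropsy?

My late samples worry me most. If pigment retains drug while the retina clears, a few dark flecks could give my retinal curve a false tail. At a hundredfold difference, 1% carryover doubles the reading.

So I'll put each eye in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature, which lets the retina come away nearly clean. After removing the anterior tissues and vitreous, I'll lift it out, pick off specks and reject badly stained pieces. Then I'll peel the RPE-choroid from the sclera.

Fixation can lower concentrations, by up to about half for some drugs and strains, and recovery from retina itself isn't established. I therefore need about three extra dosed rats, with one eye fixed and the other dissected fresh. Keeping the posterior layers together in both, I'll compare weights and drug amounts and assay the spent formalin.

If the pairs agree, I'll present the curve from fixed eyes as approximate. If they differ, I'll also state the size of that bias beside it.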